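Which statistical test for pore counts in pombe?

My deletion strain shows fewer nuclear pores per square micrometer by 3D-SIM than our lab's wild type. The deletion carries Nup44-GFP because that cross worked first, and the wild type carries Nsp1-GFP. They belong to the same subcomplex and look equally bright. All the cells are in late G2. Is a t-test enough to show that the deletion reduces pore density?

Best answer: No test can separate genotype from marker here. Tagged nucleoporins can give reproducibly different counts despite matching brightness and subcomplex, so your deletion may have lost nothing.

Make a Nup44-GFP wild type and measure its baseline over independent replicates, alongside Nsp1-GFP. Evidence on such offsets is sparse, so you need your own measurement. Then image the deletion with the new control in every experiment, keeping stages matched. Divide each density by that experiment's Nup44-GFP control mean, and base your inference on those ratios across replicates.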